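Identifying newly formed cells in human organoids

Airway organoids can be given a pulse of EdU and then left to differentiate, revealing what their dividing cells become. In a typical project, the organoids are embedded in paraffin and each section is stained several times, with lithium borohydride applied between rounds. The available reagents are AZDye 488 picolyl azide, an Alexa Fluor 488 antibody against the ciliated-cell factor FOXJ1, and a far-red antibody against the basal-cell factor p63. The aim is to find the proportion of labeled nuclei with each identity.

The order of staining decides whether this experiment works: FOXJ1 must be recorded before EdU is clicked. It seems natural to detect EdU first and erase it, since the similarly colored antibody dye bleaches well. Yet the clicked dye can remain bright after repeated borohydride exposure. Because FOXJ1 is also nuclear, the leftover signal would resemble real staining, and almost every labeled cell could appear to have adopted a ciliated fate.

Proceed as follows.

1. Stain FOXJ1, counterstain with Vybrant DyeCycle Violet, and acquire the first images.
2. Treat with lithium borohydride at 1 mg/mL for 15 minutes. The incorporated EdU remains available for detection.
3. Image again at the settings planned for EdU, and continue only when the FOXJ1 signal has gone. To quantify removal, divide background-subtracted intensity after bleaching by background-subtracted intensity before it, using matched settings.
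4. Incubate for 30 minutes in PBS with 0.2 µM picolyl azide, 0.8 mM copper sulfate and 1 mg/mL ascorbic acid. Using 2–10 µM azide raises the background.
5. Reserve green for EdU from here on. Stain p63 in far red and image both.
6. Align the rounds on the violet DNA signal, which needs no renewal, and score each marker among EdU-positive nuclei.
7. Estimate false positives on an adjacent section processed without the marker antibody, counting the share of EdU nuclei that still cross the threshold.

Knowledge of this bleach resistance rests on qualitative observations in paraffin-embedded mouse tissue, and its mechanism is unknown. Its extent in organoids should be checked by clicking a spare section and comparing images before and after treatment. The same direct test is needed for a different azide, embedding method or bleaching reagent, because the behavior of an antibody conjugate does not predict that of a clicked dye.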